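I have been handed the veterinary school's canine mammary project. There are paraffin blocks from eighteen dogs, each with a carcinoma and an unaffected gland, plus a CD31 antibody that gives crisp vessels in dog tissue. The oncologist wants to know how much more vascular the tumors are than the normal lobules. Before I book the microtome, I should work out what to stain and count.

A vessel count is produced by antibody binding, so it reflects expression as well as anatomy. In human breast sections, most normal lobular capillaries can show CD36 without detectable CD31 or von Willebrand factor, while carcinoma vessels show CD31 and little CD36. If dogs are similar, I would shrink my baseline and exaggerate the tumor increase. Human findings vary between laboratories, and I cannot assume they transfer, so I need a pilot.

I will verify a CD36 antibody for dogs and stain both markers together, with vimentin to help reject plasma cells. I will set thresholds from no-primary controls and titrate CD31 on lobular capillaries.

Are any CD36-only structures really vessels? I want single-file erythrocytes, laminin sheaths, and connections to CD31-positive vessels. Adipocytes must go, pericytes belong with their vessel, and canine macrophages need checking afresh.

Then I will count validated profiles bearing either marker once and divide by area, keeping lobular, interlobular, and tumor stroma apart. If CD36-only vessels prove negligible throughout, CD31 will do. Otherwise, every block gets both.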